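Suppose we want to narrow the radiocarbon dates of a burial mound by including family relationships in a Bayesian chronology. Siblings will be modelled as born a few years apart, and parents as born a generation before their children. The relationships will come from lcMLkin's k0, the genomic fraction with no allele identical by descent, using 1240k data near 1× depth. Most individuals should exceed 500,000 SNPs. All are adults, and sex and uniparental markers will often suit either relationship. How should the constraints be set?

Some of these birth intervals will depend on k0 alone. In ancient genomes of this quality, lcMLkin occasionally assigns a parent and child to the sibling cluster, possibly through genotype errors that resemble unshared DNA. It happens even with 500,000 SNPs in both people and correct clustering of the other pairs. The chronology would then force together births a generation apart, and could return dates that are narrow but wrong.

Before setting any interval, examine how each pair's sharing is distributed along the chromosomes. Take individuals with at least 500,000 SNPs, impute them one at a time with GLIMPSE, and run ancIBD on all pairs. For segments longer than 12 cM, plot number against summed length. Parent–child pairs share virtually the entire autosomal genome, in roughly one piece per chromosome. Sibling pairs share about three quarters, in a larger number of pieces.

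Where the answer is unclear or conflicts with k0, plot the pairwise mismatch rate in 1 Mb windows, for example with BREADR, which works without imputation. A parent and child hold near their average. Siblings rise and fall as they pass through regions sharing zero, one or two copies. Use secure pairs of each type at similar coverage as references, smooth if necessary, and watch for a level profile in supposed siblings. Individuals under 500,000 SNPs must rely on this plot, which might not separate the alternatives for them.

If both checks go against k0, adopt their answer as a trial, since catching one error need not make them the better classifier in general. Fit it to age at death, sex and uniparental markers, and confirm that it predicts sharing with other relatives. Full siblings, for example, are related to the same ancestors, whereas a child also has kin through the other parent.

For this mound, apply sibling or generational intervals only to links that survive these tests. List the others as first-degree relatives of undecided type, and run the chronology without a birth interval for them.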